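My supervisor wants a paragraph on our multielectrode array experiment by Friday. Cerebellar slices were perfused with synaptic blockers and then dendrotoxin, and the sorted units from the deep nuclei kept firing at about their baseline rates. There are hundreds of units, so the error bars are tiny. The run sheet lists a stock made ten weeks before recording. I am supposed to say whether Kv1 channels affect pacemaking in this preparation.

All those units shared one stock, so tiny error bars cannot tell me it worked. Freezing may not preserve dendrotoxin much beyond four weeks, though that figure is tentative. I need that batch, through the array's perfusion lines, to increase inhibitory currents in a patched Purkinje cell, or else a rerun with fresh toxin. Until then I will write "inconclusive."

The array also cannot measure threshold. For that I would patch cells and restore their original interspike voltage with current, so depolarization cannot disguise a fall of just 1.5 to 4 mV.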